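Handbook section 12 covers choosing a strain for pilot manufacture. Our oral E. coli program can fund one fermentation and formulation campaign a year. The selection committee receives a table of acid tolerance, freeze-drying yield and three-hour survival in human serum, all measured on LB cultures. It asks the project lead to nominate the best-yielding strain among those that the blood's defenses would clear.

1. Hold the nomination until the serum column is complete. A strain that dies after LB growth may multiply after minimal-medium growth, so the shortlist itself could be wrong.
2. Grow all candidates and controls from washed starters in both LB and M9 with 0.4% glucose, adding only required supplements. Strains shift differently, which rules out a common correction factor.
3. Harvest at matched growth phase, wash twice and assay immediately. Recovery in broth could undo the conditioning.
4. Add one volume at 10⁶ CFU/mL to nine of normal serum, with a heat-inactivated partner to reveal complement's contribution. Plate at zero, one and three hours on several days.
5. Enter each strain's highest normal-serum ratio of final to starting CFU, uncapped. Ratios above one flag a hazard, although they do not prove disease.
6. Where feasible, check finalists using uncultured bacteria washed from feces of germ-free mice colonized with one strain for five days. Such cells appear to behave like M9 cultures, but support is limited.
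7. Compare yields only among strains that still qualify.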